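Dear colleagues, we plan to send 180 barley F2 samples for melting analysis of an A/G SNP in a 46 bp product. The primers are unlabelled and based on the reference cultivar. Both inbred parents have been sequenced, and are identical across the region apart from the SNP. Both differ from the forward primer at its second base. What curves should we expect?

Thanks for the details. An imperfectly fitting primer raises the question of whether two templates will be copied evenly, since a disadvantaged one ends up underrepresented. When only one chromosome is mismatched, even at the primer's 5' end, a heterozygote can melt much like the homozygote of the other allele, probably because that allele amplifies sooner.

That requires a difference between the chromosomes at the primer site. Your parents share the mismatch, so every F2 chromosome carries it and neither allele gains an advantage.

Expect one heterozygote shape with an early-melting shoulder, and two homozygote curves roughly a degree apart, with GG higher. There is no need for redesign or further sequencing. Send the existing primers and we'll call the three groups as usual.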